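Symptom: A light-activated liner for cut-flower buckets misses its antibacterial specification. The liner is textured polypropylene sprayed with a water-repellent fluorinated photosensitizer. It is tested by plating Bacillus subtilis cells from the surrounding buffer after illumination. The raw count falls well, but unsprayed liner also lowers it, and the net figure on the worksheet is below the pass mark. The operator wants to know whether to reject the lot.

The net figure borrows its background from textured polypropylene, a surface that spraying has covered. Hydrophobic fluorinated coatings can suppress nearly all the cell loss to a rough polymer. Deducting the unsprayed loss can therefore erase real killing and fail a good lot.

Remedy: Hold the lot and retest sprayed and unsprayed pieces, illuminated and dark, in triplicate under otherwise identical conditions. Convert each result to L = log10(count before / count after). Replace the worksheet formula with [L(sprayed, lit) − L(sprayed, dark)] − [L(unsprayed, lit) − L(unsprayed, dark)], which assumes independent losses, and judge the lot on that value.

When sprayed pieces cause negligible dark loss and the two unsprayed results match, essentially all the raw reduction counts as photosensitized killing. Log the unsprayed loss separately.

Caution: Lower adhesion is documented for only one strain and coating, so it cannot be presumed for this liner. If sprayed pieces remove many cells in darkness, detach and plate those cells, then compare total survivors before deciding.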